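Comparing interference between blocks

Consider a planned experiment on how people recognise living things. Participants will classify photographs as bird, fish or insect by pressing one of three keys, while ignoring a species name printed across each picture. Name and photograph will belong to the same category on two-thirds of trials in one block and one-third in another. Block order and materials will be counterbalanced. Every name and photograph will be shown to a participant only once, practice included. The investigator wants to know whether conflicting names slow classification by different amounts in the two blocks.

The appropriate analysis depends on whether the distracting words return. When a small set is reused, a word often demands the response it demanded last time, and changing the proportion of congruent trials changes where these matches fall. Matches are faster in the three-colour keypress Stroop task, and in its first blocks, adjusting for them removes the difference in interference between mostly congruent and mostly incongruent conditions. Since laboratories report differing results, designs that reuse words call for fitting the model both with and without that adjustment.

The photograph experiment reuses nothing. A name shown once has no previous response attached to it and has never been paired with a picture during the session. The imbalance cannot arise, regardless of why matching helps in other designs.

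The conventional analysis therefore applies. Model correct response times with congruency, block type and their interaction, including random effects for participants and items. Report the interference in each block, and use the interaction and its confidence interval to state how much the two differ.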